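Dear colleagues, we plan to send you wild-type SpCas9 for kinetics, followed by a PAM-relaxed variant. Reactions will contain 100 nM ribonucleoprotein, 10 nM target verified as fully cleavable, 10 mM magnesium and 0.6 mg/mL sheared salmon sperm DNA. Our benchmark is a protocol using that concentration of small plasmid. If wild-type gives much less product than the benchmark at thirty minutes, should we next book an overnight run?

Thank you for the details. Incomplete cutting usually raises fears of badly annealed substrate, but yours is verified as cleavable.

We would look instead at the bulk ingredient that differs from your benchmark while the protein supply stays constant. Molecules detained by one partner are unavailable to another, so a healthy protein can seem inert. Microscopists meet this with a tagged splicing factor that hardly visits DNA damage until splicing is inhibited, probably because its ordinary work keeps it occupied.

In your tubes, the salmon DNA probably does the detaining, and there may be less Cas9 to spare than you think, since preparations can be only half active. You would see a shortfall and might blame slow catalysis.

Matching the mass doesn't match the inhibition, as sheared genomic DNA is far more potent than plasmid. Expect wild-type's fast phase to be only slightly slower than the benchmark but to cut about a fifth of the target, and expect no detectable product from the variant. Lower the dose before booking a night. We suggest separate series for both DNAs at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, premixed with target and sampled from seconds to two hours. We'll fit rates with amplitudes left free, and compare your enzymes at a dose where both cut measurably.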